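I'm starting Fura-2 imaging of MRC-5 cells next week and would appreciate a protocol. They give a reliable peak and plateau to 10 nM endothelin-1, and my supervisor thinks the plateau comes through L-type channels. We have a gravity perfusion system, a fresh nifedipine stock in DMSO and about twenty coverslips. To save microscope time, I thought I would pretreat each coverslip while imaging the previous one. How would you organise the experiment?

The standard design is to pretreat, take a baseline and stimulate, but it leaves you blind to what the blocker does on arrival. In lung fibroblasts, as little as 1 µM nifedipine can itself increase Ca²⁺. An elevated baseline or partly emptied stores would then resemble block, while a continuing climb could conceal real block. The evidence is sparse and the mechanism unsettled, so measure this in your culture.

1. Establish whether there are channels to block. Perfuse about 50 mM KCl, removing an equal amount of NaCl, and then give endothelin-1. Weaker potassium solutions may depolarise too little. If endothelin-responsive cells ignore KCl, an L-type plateau is unlikely, and you can skip to step 6.

2. Image the whole drug exposure. This is the essential change to your plan. On fresh coverslips, collect two minutes in saline and five to ten minutes in 1 µM nifedipine without stopping. Treat DMSO controls identically. Because ultraviolet light destroys nifedipine, wrap the reservoir in foil and take brief ratio pairs every 5–10 seconds.

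3. Calculate ΔR = R − R₀ for each cell, with R the background-corrected 340/380 ratio and R₀ its average before the drug. Judge it against DMSO and baseline noise. A true increase sends the 340 nm signal up and the 380 nm signal down.

4. If Ca²⁺ rises, give up nifedipine as your test. Subtracting its trace will not reverse changes in stores or signalling. Use depolarisation and an unrelated blocker such as diltiazem, after testing that alone too.

5. If Ca²⁺ stays level, add endothelin-1 in the blocker's continued presence. Compare peak and plateau with same-day controls, counting coverslips as replicates. Your supervisor's idea is supported if the blocker reduces both the plateau and KCl-evoked entry.

6. Failing that, use Ca²⁺ removal and add-back to explore store-operated and TRP channels.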